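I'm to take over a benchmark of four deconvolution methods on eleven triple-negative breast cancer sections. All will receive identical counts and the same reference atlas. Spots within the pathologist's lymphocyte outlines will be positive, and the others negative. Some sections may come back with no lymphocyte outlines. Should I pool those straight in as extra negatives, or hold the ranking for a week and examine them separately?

Unequal inputs are the familiar complaint about benchmarks, but counts and atlas are identical here.

What strikes me is that I'd be converting "nothing reported" into "nothing there". A reference built that way stores its author's misses as facts, and so favours methods that miss the same things. A blank section containing a real infiltrate would hand a block of false positives to every method that finds it, and I might recommend the one that sees least.

I'll take the week. Pathologists can pass over an entire dense infiltrate, on marked slides as well as blank ones, so the check must cover all eleven. I'll map expression estimates beside an image-only lymphocyte classifier, looking for places outside the outlines where both are high. Then I'll pool each method's unmarked outliers, above the slide's upper quartile plus 1.5 interquartile ranges, with equally many random spots and some outlined positives. A second pathologist will grade the shuffled crops low, middle or high, knowing neither groups nor predictions. Candidates that beat random spots and resemble positives will indicate omissions, and I'll compare rankings before and after correcting the reviewed spots.

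If I can't get a reader, I'll flag the suspect sections and also report scores with disputed spots excluded, without relabelling anything from predictions alone.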